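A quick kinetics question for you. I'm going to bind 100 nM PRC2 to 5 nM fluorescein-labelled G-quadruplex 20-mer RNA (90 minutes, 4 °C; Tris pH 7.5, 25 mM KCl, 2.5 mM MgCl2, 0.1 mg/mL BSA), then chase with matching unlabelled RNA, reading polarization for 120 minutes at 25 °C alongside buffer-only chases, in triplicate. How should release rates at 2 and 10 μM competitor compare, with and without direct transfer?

Let's ride along with a labelled RNA. It spends 90 minutes in the cold, folded in potassium and, assuming low-nanomolar affinity, mostly bound to PRC2. Then competitor arrives and the well warms. Warming may distort the first few minutes, but it affects both chases alike, so it should not create a concentration dependence.

Once our RNA lets go, can it rebind? Competitor outnumbers protein 20-fold at 2 μM and 100-fold at 10 μM, leaving roughly 5% and 1% of the label bound at equilibrium. Both are effective traps, and residual rebinding changes the fitted rates by only a few percent. In buffer alone, our RNA rebinds freely, so that trace reports drift and re-equilibration.

Could its fluorescein cling to PRC2? That might shift the intrinsic off-rate, but equally in both chases. To mimic transfer, the dye would have to provide a substantial foothold that incoming RNA then disrupts. That is unlikely for one small anionic dye beside a tightly bound quadruplex, and nothing here points to it.

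Without direct transfer, we therefore expect essentially equal rates at 2 and 10 μM, both close to koff. With transfer, competitor engages PRC2 before our RNA has fully left, giving kobs ≈ koff + ktransfer[competitor]. The 10 μM chase will then be faster, approaching fivefold only if transfer dominates at both concentrations. Fitting each decay with its own plateau, we divide the rate difference by 8 μM to estimate ktransfer and extrapolate to zero for koff.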